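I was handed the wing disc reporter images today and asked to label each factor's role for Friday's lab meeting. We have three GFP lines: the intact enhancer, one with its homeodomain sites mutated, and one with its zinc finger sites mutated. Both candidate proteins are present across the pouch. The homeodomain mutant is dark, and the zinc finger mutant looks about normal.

I can't label either yet. The homeodomain sites might activate, or they might restrain a repressor at the zinc finger sites, which would explain why those look dispensable. I need both sets mutated together, with all four lines stained in one batch against a shared reference. If double minus homeodomain mutant is clearly positive, while zinc finger mutant minus intact stays around zero, I'll call the homeodomain sites counter-repressive, possibly activating too. If the double stays dark, activation is plausible, though an untested repressor remains possible. Friday's slide will say that both roles are unresolved.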